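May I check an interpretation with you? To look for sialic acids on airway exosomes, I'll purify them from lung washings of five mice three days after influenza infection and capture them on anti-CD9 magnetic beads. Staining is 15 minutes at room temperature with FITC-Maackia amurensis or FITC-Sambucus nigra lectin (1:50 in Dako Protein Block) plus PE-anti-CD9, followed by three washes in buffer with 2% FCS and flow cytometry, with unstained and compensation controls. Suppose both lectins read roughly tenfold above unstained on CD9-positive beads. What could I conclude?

Let's draw what the cytometer sees. Lectin staining of cells assumes that the glycans belong to the particle being counted. Here we have a bead carrying antibodies as well as vesicles, and the unstained control measures only autofluorescence.

Could stickiness or antibody glycans explain tenfold signals? They would have to supply most of both. Blocking and three washes should limit adsorption, while IgG Fc glycans are sparsely sialylated and partly buried. We may get some background, especially with Sambucus, but glycoprotein-rich vesicles are the likelier source of strong binding by both lectins.

What about the buffers? Casein in the block and fetuin in FCS carry sialic acids, but in solution they should mainly compete for lectin, lowering our signal.

So we can reasonably read this as evidence that the captured CD9-positive material displays both α2,3-linked sialic acids, from Maackia, and α2,6-linked ones, from Sambucus. Stained beads without vesicles would measure the background, and sialidase treatment would confirm the assignment, particularly as Maackia also recognises some sulfated glycans. We can't infer equal amounts of the two linkages from equal brightness, or attribute either to infection.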